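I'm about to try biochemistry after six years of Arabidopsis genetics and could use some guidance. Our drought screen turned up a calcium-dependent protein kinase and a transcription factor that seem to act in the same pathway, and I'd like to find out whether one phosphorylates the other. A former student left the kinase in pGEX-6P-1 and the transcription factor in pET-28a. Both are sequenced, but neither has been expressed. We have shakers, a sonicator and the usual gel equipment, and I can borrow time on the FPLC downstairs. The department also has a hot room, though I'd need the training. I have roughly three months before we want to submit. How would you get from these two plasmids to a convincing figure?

I'd aim for a radioactive kinase assay showing calcium dependence. Book hot room training and start making a kinase-dead mutant (catalytic aspartate to alanine) now.

- In month one, express everything in Rosetta(DE3) with 0.2 mM IPTG overnight at 18 °C. Purify the kinases on glutathione resin and the factor on nickel, switching to an MBP fusion if it's insoluble. Release the kinases by on-column PreScission cleavage, since GST fusions can sometimes phosphorylate proteins the untagged kinase doesn't, which kinase-dead controls won't reveal.
- In month two, incubate 100 ng untagged kinase with 2 µg factor for 30 minutes at 30 °C in 25 mM Tris pH 7.5, 10 mM magnesium chloride, 0.5 mM calcium chloride, 1 mM DTT and 50 µM ATP with 5 µCi gamma-32P ATP.
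- In month three, repeat twice.

Show autoradiograph and Coomassie, including kinase-dead, 2 mM EGTA, each protein alone and histone III-S as a positive control. Use the MBP-tagged factor if the proteins comigrate. Phos-tag gels work if training is delayed.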